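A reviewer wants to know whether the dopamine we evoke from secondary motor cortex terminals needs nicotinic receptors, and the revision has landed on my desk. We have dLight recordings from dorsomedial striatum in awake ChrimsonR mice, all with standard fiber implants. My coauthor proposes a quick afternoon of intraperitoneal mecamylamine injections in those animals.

That afternoon could hand us a false negative. Even 10 mg/kg, enough to blunt sensory-evoked dopamine, can leave optogenetic release looking normal. We need mice with optofluid cannulas so that the drug reaches the tissue under the fiber. I'll record baseline responses, infuse 1.2 µg in 0.6 µL over 10 minutes, and record again, with a matched saline day for each mouse. Then I'll compare the percentage of each peak retained. I expect somewhat under half to survive the drug, but evidence is sparse, so our own paired comparison must decide.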